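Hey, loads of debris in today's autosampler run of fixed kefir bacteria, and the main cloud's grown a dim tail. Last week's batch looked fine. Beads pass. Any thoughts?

My first guess is damaged cells in this batch, since breakage gives you both debris and a dim tail. Passing beads make the optics an unlikely cause, but say little about sample prep.

Hand-stain today's batch and last week's, if you have any left, and run each manually and through the autosampler, alongside a stained buffer blank.

1. If only today's batch looks bad by both routes, suspect fixation or an older, more acidic culture. Wash a fresh sample in PBS, fix in fresh 2% formaldehyde for about 30 minutes, and resuspend gently.
2. If that batch shows intact cells among shapeless clumps under the microscope, you probably have extra casein or fat. Try a 2% sodium citrate wash before fixing, and remove the fat layer after spinning.
3. If both batches look bad only through the autosampler, suspect cleaner residue or dirty lines. Flush well and add water rinses. If it also does the staining and uses FlowClean between samples, try that at 1% in ultrapure water, since stronger washes can distort staining patterns.
4. If both look bad by either route, remake the stain and filter fresh buffer, especially if the blank is busy. Match cell density to last week's too, since too many cells can leave some understained.

If you can't repeat the samples, gating on DNA fluorescence may rescue approximate counts, but flag the run, because that tail may contain real cells.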